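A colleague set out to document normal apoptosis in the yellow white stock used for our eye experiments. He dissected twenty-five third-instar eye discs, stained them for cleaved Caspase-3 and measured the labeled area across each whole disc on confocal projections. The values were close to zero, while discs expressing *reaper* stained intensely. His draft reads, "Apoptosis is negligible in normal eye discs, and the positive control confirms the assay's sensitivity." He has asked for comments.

Most of us would also reach for Caspase-3 and trust a bright positive control. However, this antibody can detect forced death while overlooking developmental death, so the *reaper* discs establish only that the stain worked. For now, the draft should say that few cells were labeled by a marker that may underdetect baseline apoptosis.

The essential addition is anti-cleaved Dcp-1 (Asp216, starting at 1:200) on normal discs. Since both antibodies are rabbit-derived, he should compare them on siblings. Dcp-1 can uncover dying progenitors in a band just anterior to the furrow, but experience is mixed and the cause unknown, so he needs to try it without counting on a band.

His whole-disc measurement would also dilute such a signal. He should locate the furrow with phalloidin and calculate the positive share of anterior eye-field pixels on maximum projections, keeping settings and threshold unchanged. Real apoptotic signal should nearly disappear on combined *reaper*, *hid* and *grim* knockdown in progenitors.

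Even if Dcp-1 is equally blank, "negligible" overreaches. He could then write, "Neither marker detected much apoptosis under these conditions."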